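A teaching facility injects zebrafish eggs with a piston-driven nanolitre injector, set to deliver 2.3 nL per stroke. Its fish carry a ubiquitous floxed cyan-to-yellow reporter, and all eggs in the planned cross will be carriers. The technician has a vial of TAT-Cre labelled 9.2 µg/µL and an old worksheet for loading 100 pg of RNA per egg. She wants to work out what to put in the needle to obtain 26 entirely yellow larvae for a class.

The vial holds finished enzyme, while the worksheet was written for a template. An embryo translates each mRNA many times, but it never replaces injected protein. This probably explains why 100 pg of TAT-Cre produces no visible switching, whichever injector delivers it.

1. Start from how a larva gets its colour. Each cell passes its reporter, switched or unswitched, to its descendants. Lineages that escape before the enzyme runs out stay cyan. An entirely yellow animal therefore needs ample Cre inside the cell at the one-cell stage. Filling the chorion does not work, despite the TAT tag.

2. Define the useful yield as Y = h × f, where h is the healthy fraction and f is the fraction of healthy carriers fully converted.

3. Find the dose that makes Y large. This part is empirical. At 0.5 ng most larvae are mosaic, whereas at 1 ng most convert fully and health is about normal. At 10 ng conversion is complete, but only about half are healthy. Choose 1 ng, erring towards 2 ng, because falling short costs the most.

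4. Convert dose to concentration. Since 1 µg/µL equals 1 ng/nL, concentration = dose ÷ volume = 1 ÷ 2.3, or about 0.43 µg/µL.

5. Find the dilution, which is 9.2 ÷ 0.43, or about 21-fold. Mixing 1 µL of stock with 20 µL of ultrapure water, on ice that morning, gives 1 ng per stroke.

6. Find the egg number. With Y near 0.65, she needs 26 ÷ 0.65 = 40 carriers, and 52 gives a margin.

7. Check at four days beside uninjected and mock-injected siblings, requiring even yellow and no cyan. Healthy mosaics call for double the dose, and clearly excess deaths or malformations call for less.

The target rests on one lot and one reporter, so she should compare 0.5, 1, 2 and 5 ng if eggs allow, and keep the dose with the highest Y.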